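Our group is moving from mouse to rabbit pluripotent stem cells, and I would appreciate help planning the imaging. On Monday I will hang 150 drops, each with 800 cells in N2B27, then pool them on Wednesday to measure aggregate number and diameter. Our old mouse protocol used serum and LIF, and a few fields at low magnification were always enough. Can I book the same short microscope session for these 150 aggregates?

Book extra time, because you may have far more than 150. Even mouse ESCs, which make one aggregate per drop in serum with LIF, typically make several uneven ones in N2B27 drops at your density. That observation is only qualitative, its cause is unresolved, and rabbit cells need their own check.

1. Before pooling on Wednesday, take pictures of about ten undisturbed drops. Average their aggregate counts to obtain k.
2. Predict a harvest of 150 × k × the recovered fraction, with no more than 800/k founding cells per aggregate on average.
3. Let the smallest aggregates determine your objective and debris threshold, and add fields if sizes vary widely.
4. Compare the harvest with the prediction. Investigate a large deficit for handling loss, fusion or excessive filtering.
5. Present both the individual drop counts and a diameter histogram.

If you need matched sizes, try non-adherent round-bottomed wells alongside. Mouse cells in N2B27 coalesce into one body there, but confirm at 48 hours that yours do too.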